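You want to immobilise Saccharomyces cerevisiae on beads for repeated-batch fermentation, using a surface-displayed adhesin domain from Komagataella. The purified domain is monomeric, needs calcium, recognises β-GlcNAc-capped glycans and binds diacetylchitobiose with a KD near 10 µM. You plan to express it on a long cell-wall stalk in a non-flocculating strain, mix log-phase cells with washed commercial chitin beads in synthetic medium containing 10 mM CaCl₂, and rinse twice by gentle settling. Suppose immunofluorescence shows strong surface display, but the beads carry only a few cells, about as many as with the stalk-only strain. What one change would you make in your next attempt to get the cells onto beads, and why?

Strong immunofluorescence tells me that an antibody can reach the displayed protein. It does not establish that the binding site works, although passage through the secretory pathway is mildly reassuring for a domain from another yeast. Binding no better than the stalk alone suggests that very few bonds are forming.

The conditions look reasonable. Ten millimolar calcium should be ample, even with some complexed by the medium. The long stalk should clear the mannan layer, and gentle settling should not strip cells held by many bonds. Acidity or glucose might weaken binding, but a yeast adhesin should tolerate mildly acidic medium, and selectivity for GlcNAc probably depends on the acetamido group that glucose lacks. The cells' own chitin is mostly buried or confined to bud scars, so I doubt it occupies all the sites.

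That leaves what the affinity measurement actually represents. Diacetylchitobiose sounds like a small piece of chitin, but every molecule offers a free, nonreducing GlcNAc end. A calcium-dependent domain that recognises GlcNAc-capped glycans probably holds that terminal sugar in a pocket, using hydroxyls that include the one at carbon 4. Inside a chitin chain, that position is taken up by the glycosidic bond. Each long chain therefore offers just one likely site, and many of those ends will be buried in packed fibres or in pores too small for a cell.

So a bead made almost entirely of GlcNAc could present very little ligand. At 10 µM affinity, individual bonds should be short-lived, and retention needs many at once within a small contact patch. More adhesin or a longer incubation would not supply the missing ends.

I would replace the chitin beads with agarose beads densely bearing terminal β-GlcNAc, attached through the anomeric position by a hydrophilic spacer, and keep the strain, medium and rinses the same. I would carry the stalk-only strain alongside again to confirm that any attachment depends on the adhesin. I am fairly confident that scarce accessible ends explain the failure and that loading will improve, though less sure how well the cells will stay attached through repeated batches.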